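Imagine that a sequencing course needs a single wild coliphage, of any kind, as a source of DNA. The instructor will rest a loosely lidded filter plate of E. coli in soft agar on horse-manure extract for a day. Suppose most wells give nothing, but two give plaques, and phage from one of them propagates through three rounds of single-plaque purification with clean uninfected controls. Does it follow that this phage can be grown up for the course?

Start from what a plaque assay counts. The expected number of plaques equals the titre of the well extract, multiplied by the volume plated, divided by the fold dilution. Anything that lowers the yield in the well lowers this count, possibly to zero.

The cover can do that. For lambda on E. coli after a night at 37 °C, broth titres are lower beneath a loose lid than beneath adhesive PCR film, and soft agar gives phage only with the film. It follows that a lidded zero cannot establish absence, and that a lidded titre may understate the attainable yield. Anyone relying on either should repeat the enrichment sealed.

Now apply the same reasoning to a positive. Lowering the yield can hide a phage, but it cannot create one that propagates from plaque to plaque. The instructor would have such a phage, and the course requires only one. Neither the blank wells nor the original titre enters the decision, so another enrichment would change nothing. The instructor should amplify the purified isolate as usual and extract its DNA.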